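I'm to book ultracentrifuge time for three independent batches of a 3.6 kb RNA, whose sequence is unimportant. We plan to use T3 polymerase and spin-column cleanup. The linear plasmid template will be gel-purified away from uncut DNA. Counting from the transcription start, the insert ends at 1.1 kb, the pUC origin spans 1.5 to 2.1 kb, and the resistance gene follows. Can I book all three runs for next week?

Leftover circles giving overlong RNA would be the usual worry, but purifying the linear band deals with that. What gives me pause is that over two thirds of the transcript comes from DNA being treated as blank filler. Nobody chose that DNA for being easy to copy, and an enzyme can meet a stop there that no one has labelled. Such a fault would recur in every batch, so agreement between replicates wouldn't expose it.

My filler is backbone, and the columns would retain a long fragment along with the complete RNA. I could use three bookings on a mixture, and even mistake its slower component for an unfolded form.

With T7 polymerase, a pUC origin can end about half of the transcripts that reach it, probably at something resembling a terminator. I can't assume that figure for T3, but the enzymes are close enough that the booking should wait for a pilot. I'll treat a small reaction with DNase and look on a denaturing gel for a product between 1.5 and 2.1 kb. If I see only full-length RNA, next week stands. If the short band appears, I'll clone at least 2.1 kb more ahead of the origin, cut before the origin at 3.6 kb, and book once the new template gives a single band.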